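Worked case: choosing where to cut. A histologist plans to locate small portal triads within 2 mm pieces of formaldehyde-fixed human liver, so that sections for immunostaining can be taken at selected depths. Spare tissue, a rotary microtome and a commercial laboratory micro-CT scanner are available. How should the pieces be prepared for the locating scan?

Any preparation leaves something in a specimen's cavities, and that substance forms one side of every edge in the image. The more closely it matches the solid, the more signal is needed to find the edge, and laboratory sources have little to spare.

Protein differs from wax by roughly 0.45 g/cm³, and from air by 1.35. The smaller figure probably helps to explain why embedded liver can look featureless. Small triads could be overlooked and trimmed away.

Begin with paraffin nonetheless, because it yields cellular detail in some laboratories, though not in all. Scan a slender spare core for many hours, correct drift and apply phase retrieval. Then section it to see whether the triads on the slides were visible in the scan.

If they were not, freeze-dry fixed, unstained pieces, scan them, and only then rehydrate and embed. H&E, HepPar-1 and collagen IV staining can survive this sequence, but test every intended antibody against an adjacent, routinely processed piece. Dried liver largely keeps its architecture while shrinking to as little as 30% of its volume, and it can deform again on embedding. Find each cutting level by using vessels as landmarks.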